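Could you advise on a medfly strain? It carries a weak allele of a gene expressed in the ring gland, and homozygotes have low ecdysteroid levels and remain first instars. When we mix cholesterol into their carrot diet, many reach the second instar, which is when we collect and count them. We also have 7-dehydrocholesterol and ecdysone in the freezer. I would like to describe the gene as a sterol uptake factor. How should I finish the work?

Repeat the feeding with vehicle, cholesterol, 7-dehydrocholesterol and ecdysone, and let every larva go as far as it can. A weak allele leaves some hormone synthesis running, and extra substrate can raise output enough for one molt even when uptake is normal. Your second instars therefore fit several different defects.

Stage the larvae just before wild-type controls pupariate, note their size, and keep the cholesterol group afterward. From the third-instar fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). Full rescue gives about one, judged against replicate variation. If ecdysone itself works poorly, sort that out first.

Uptake becomes a good candidate if cholesterol restores essentially normal development. An abrupt improvement between consecutive compounds instead places the last limiting step between them, while a steady climb suggests that many steps are weak. Add 5β-ketodiol and 5β-ketotriol if you can, since you may need them to separate those two patterns.

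These readings come from a few Drosophila knockdowns. Establish doses and timing in medfly, and check enzyme transcripts in dissected ring glands before assigning a function.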